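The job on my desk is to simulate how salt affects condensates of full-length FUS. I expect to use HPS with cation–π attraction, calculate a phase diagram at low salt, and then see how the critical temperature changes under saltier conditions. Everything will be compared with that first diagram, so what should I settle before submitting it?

I have to settle the Coulomb weight. Actual FUS condensates dissolve at intermediate salt, but this model's critical temperature doesn't measurably move even when the Coulomb term is gone entirely. Starting from defaults would leave me weakening something that makes no detectable difference, and doubling it would barely help.

A multiplier of four gives me a response, putting the critical temperature about 4% higher. I'll record that as a practical adjustment whose physical correctness is unproven. My first diagram will use four times the Debye–Hückel prefactor, with the screening length and other interactions untouched.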